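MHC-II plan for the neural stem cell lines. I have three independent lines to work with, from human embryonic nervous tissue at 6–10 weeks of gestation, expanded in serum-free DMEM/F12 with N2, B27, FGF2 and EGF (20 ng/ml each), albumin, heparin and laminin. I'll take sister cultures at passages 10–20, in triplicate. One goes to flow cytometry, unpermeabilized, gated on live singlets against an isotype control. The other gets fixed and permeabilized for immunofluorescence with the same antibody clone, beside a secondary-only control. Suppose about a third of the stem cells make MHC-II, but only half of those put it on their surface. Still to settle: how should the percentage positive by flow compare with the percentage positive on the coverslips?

Unpermeabilized flow cytometry detects surface MHC-II, whereas permeabilized immunofluorescence detects both surface and internal protein. The question is whether anything about these cultures disturbs that simple comparison.

Surface staining for MHC-II was established largely on blood leukocytes, which are already in suspension and need no enzymatic treatment. Neural stem cells grown with laminin must be dissociated, which could strip the epitope. To change the answer substantially, harvesting would have to push many surface-positive cells below the gate. Folded MHC-II is fairly resistant to brief protease treatment, and these cells separate readily with gentle reagents such as Accutase, so a large loss is unlikely. Live gating also excludes damaged cells whose internal pool would otherwise stain.

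Leukocyte work also relies on lineage markers to identify the positive cells, whereas this plan relies on the purity of the culture. Microglia are present in embryonic nervous tissue and can express MHC-II, so some could enter the initial preparation. However, they would have to make up several percent of the cells to matter. They depend on CSF1 receptor signals that this medium does not supply, and they would not keep pace with stem cells driven by EGF and FGF2. Even a twofold expansion per passage gives roughly a thousandfold dilution by passage 10, taking a starting 5% to about 0.005%. Meaningful carryover in three independent lines is implausible.

Flow should therefore give about half the percentage seen on the coverslips: roughly 17% positive by flow against roughly 33% by immunofluorescence, provided the clone recognizes the fixed protein as well as the native form. The remaining sixth or so of the cells hold MHC-II only internally, and should show cytoplasmic staining on the coverslips while scoring negative by flow. Different detection thresholds may move the ratio somewhat, but a roughly twofold gap is the expected result.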